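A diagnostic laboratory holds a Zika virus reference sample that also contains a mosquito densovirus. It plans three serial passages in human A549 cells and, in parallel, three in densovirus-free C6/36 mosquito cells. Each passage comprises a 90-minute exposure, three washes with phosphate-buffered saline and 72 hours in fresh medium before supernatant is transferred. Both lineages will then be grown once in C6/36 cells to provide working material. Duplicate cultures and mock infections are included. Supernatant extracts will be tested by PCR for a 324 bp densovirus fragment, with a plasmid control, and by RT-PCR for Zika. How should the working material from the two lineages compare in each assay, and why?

I first ask which virus can multiply in which cells. Zika grows in both A549 and C6/36, whereas mosquito densoviruses grow in C6/36 but not in human cells. The contaminant is therefore replenished at every mosquito passage and merely carried over at every human one.

My main concern is that a trace could survive the A549 passages, below PCR detection, and rebound in the final C6/36 culture. Densovirus particles are sturdy, so I won't count on decay. But removing the inoculum, washing three times and transferring only part of the medium might reduce carryover by roughly a thousandfold to ten-thousandfold per passage, or nine to twelve logs overall. Survival would require an exceptionally large infectious input, or substantial sticking and release in all three rounds. That is possible, but less likely than clearance.

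Then I ask whether the comparison is fair. Had I compared A549 supernatant directly with C6/36 supernatant, the samples would differ in both matrix and opportunity for densovirus to amplify. Here both finish in C6/36, so matrix effects should largely cancel, and any infectious survivor gets a chance to reveal itself. The mocks check whether those cells reintroduce the contaminant.

The plasmid control does differ from the samples, since clean DNA needs no release from a capsid and carries no inhibitors. Alone, it couldn't exclude a false negative from poor extraction. However, the mosquito-only lineage supplies real virions in the same kind of supernatant, so its band covers that gap.

I expect both working stocks to be positive for Zika by RT-PCR, though not necessarily at equal titres. The lineage kept in C6/36 should give the 324 bp densovirus band, while the A549 lineage should remain negative even after its return to mosquito cells. The plasmid should amplify, and the mocks should be negative in both assays.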